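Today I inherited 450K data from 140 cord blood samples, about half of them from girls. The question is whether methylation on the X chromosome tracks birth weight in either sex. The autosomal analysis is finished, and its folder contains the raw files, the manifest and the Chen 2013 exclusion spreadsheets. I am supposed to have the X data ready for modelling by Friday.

Before reusing those spreadsheets, I need to know what they cover. Chen's cross-reactive list includes X and Y, but the polymorphic one contains neither. Scaling its array-wide rate would suggest over a thousand X removals, while it would really remove none, leaving genotype effects to pass for methylation. I'll join each list separately to the manifest and tally distinct probes by chromosome. Then I'll apply a recent variant annotation with confirmed X entries, expecting about 150–180 X losses at minor allele frequencies above 1%, and write down the actual number.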